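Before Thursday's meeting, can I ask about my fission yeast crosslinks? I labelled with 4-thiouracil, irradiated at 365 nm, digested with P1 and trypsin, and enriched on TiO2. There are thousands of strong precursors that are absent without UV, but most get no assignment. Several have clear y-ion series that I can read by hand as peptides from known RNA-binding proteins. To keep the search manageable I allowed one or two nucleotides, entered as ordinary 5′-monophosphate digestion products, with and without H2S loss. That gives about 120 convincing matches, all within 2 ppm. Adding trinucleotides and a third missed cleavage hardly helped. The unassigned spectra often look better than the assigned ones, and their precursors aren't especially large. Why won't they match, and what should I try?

My best bet is that your list lacks a single 4-thiouridine with two phosphates, minus H2S (C9H12N2O11P2, +385.9916 Da). Add it and rerun. Although P1 leaves 5′-monophosphates, this can be the commonest adduct in preps like yours, possibly through dinucleotide breakdown, and adding length won't recover it.

To check, take ten spectra you can read and subtract each peptide's calculated mass from the neutral precursor mass, looking for 385.992. A phosphopeptide carrying the monophosphate weighs the same, so leave phosphorylation out of the search and look for fragments showing unphosphorylated serine, threonine and tyrosine.

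If other unlisted remainders recur, check that you used 340.013 Da for 4-thiouridine monophosphate and 306.025 after H2S loss. Then look for differences from your entries of 79.966 (one phosphate more or fewer), 18.011 (water) or 15.977 (sulfur versus oxygen). A remainder of just 79.966 suggests an ordinary phosphopeptide, and a 1.003 discrepancy means you should allow isotope errors.

If the remainders are already listed, the problem is probably fragmentation. RNA falls off in HCD, leaving excellent unshifted ladders that score poorly when the search expects an intact modification. Use MSFragger's labile mode or OpenMS NuXL, allowing unshifted fragments and the 94.017 base remnant.

Before Thursday, run an open search from about -150 to +1,200 Da on one UV file and its control, using a database of RNA-binding proteins if speed matters. Then search the recurring UV-dependent shifts as mass offsets against the full proteome, with your 120 matches as positive controls. The two mass shift histograms would make a good slide.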